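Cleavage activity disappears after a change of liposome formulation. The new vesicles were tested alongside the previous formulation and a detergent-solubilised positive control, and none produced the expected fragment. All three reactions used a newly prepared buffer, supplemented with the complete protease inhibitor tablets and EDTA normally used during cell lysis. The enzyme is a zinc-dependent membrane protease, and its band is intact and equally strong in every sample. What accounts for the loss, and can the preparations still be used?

The EDTA is almost certainly responsible, because it strips the catalytic zinc while leaving the protein intact. Standard inhibitor tablets may contain EDTA too. Since both controls also failed, this run says nothing about the new formulation.

The preparations are probably usable. Stocks that never met this buffer just need reassaying without EDTA or tablets. For exposed material, remove the EDTA by dialysis, desalting or pelleting and washing, keeping detergent in the solubilised sample. Then add about 10 µM zinc chloride for 30 minutes. Titrate from 1 to 50 µM if necessary, as excess zinc inhibits.

Test the detergent control first, then compare formulations once it cleaves. Some metalloproteases recover incompletely, so use unexposed material for quantitative comparisons, or reconstitute afresh if activity stays low.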